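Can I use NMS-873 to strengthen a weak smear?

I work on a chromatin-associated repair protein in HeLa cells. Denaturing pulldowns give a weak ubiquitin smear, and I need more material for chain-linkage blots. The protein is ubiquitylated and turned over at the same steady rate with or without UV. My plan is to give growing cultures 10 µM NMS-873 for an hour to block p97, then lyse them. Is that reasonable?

Yes, go ahead. The time to worry is when you give a p97 or proteasome inhibitor ahead of a stimulus that triggers a sudden round of ubiquitylation. The drug can then suppress the very signal you want, probably because free ubiquitin has been tied up before it is needed. Labs have had mixed results on that point, so anyone chasing an induced signal should check pretreatment against vehicle.

Your protein, however, is modified at a steady rate regardless of UV. You have no burst to miss. Conjugates are already forming when the drug goes in, and blocking their removal is the standard way to collect them.

Treat for the hour alongside a DMSO dish, lyse under denaturing conditions, and include a nuclease digestion to recover the chromatin-bound fraction. After the pulldown, divide the ubiquitin signal by the amount of recovered protein and compare the two dishes. If p97 handles your protein, the ratio should rise, and you can scale up for the linkage blots.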